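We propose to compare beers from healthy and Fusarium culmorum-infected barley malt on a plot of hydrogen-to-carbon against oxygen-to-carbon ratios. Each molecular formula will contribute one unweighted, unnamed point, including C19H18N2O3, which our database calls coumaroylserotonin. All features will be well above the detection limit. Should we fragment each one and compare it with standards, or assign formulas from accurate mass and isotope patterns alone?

Ion suppression is the obvious objection, but modest intensity changes won't move unweighted points that are comfortably detectable.

I paused longer over the reliance on mass in a complex mixture, since compounds that weigh the same get merged under the best-known name. That may well happen here. In such beer, the C19H18N2O3 marker gives a cinnamoyl fragment at 131.05, whereas coumaroylserotonin gives 147.04. Its extra oxygen is on the amine half, and the database name is wrong.

To do harm, however, that confusion needs a conclusion that depends on how the atoms are arranged. Yours depends only on their numbers. Either isomer, or any mixture of them, plots at H/C 0.95 and O/C 0.16. Take the second option, assign the formulas from accurate mass and isotope patterns, and draw the plot as proposed.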